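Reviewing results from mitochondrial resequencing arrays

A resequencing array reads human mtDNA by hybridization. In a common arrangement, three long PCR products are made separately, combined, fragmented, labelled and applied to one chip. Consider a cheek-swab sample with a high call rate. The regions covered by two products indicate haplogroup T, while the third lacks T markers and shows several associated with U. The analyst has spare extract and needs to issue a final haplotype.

The customary check is to sequence the surprising region again and approve the haplotype if the calls agree. Its flaw is that the other two regions never have their identity tested. Because mtDNA does not recombine, this pattern suggests products from different people. Usually the minority product is foreign. Yet if the swab came from a U carrier, that product will pass its check while most of the haplotype belongs to somebody else.

A sound check therefore challenges both assignments. Make new products from the extract, since rehybridizing the old pool merely repeats its history. Sequence the third product from end to end, and read positions distinguishing T from U in at least one other, preferably both. Then classify each by itself.

Uniform T results justify replacing the third region in full. Uniform U results require redoing the entire genome. A continuing split points toward contamination or nuclear copies of mtDNA. Leftover variants qualify as private only when both sides reproduce and suit a single lineage.

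Finish by reviewing expected markers and overlaps, and search that day's chips for a donor carrying the reverse exchange.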